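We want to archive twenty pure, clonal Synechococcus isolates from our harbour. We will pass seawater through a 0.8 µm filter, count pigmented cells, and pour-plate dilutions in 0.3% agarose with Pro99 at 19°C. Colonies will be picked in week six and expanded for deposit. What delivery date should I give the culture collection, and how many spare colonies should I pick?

Both estimates depend on the picking step delivering one organism from a mixed community. Spacing cells out only purifies them if they stay put, and a slow grower gives mobile neighbours a long time to arrive.

Small heterotrophs will pass your prefilter, and some can probably swim through that gel. You could reach the delivery date with twenty mixed cultures, and spares would share the risk. Yet removing all bacteria at the outset often leaves single cyanobacteria unable to grow.

Build the schedule around filter plating, which keeps living support on the far side of a membrane. First count heterotrophs too. Direct spotting of coastal water can yield Synechococcus, but for purity aim for under 50% heterotrophs, ideally under 10%, allowing time for enrichment and repeated exponential-phase transfers if necessary.

Seed the soft agarose with 100,000 Henriciella per mL at 35°C. When it has set, add a 0.2 µm filter and straight away spot 10 µL portions holding about 5, 2.5 and 1.25 cyanobacteria. Give them 30–60 minutes in the hood, until entirely dry, because contaminants swim and multiply in wet spots.

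Colonies take four to six weeks, and counts near the input support clonality. Pick perhaps sixty, and promise a date once twenty expanded lines pass broth and SYBR tests.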